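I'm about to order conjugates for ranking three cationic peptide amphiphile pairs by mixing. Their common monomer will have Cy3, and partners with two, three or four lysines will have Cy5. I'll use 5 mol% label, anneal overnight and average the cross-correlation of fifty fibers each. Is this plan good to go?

You're assuming that one label affects different partnerships equally. Added charge or bulk can upset one interaction and spare another. A FLAG-tagged peptide can be cyclized by one enzyme system yet left open by another, possibly because of the tag's charge. Your dyes could likewise distort the pairs unequally, creating or hiding a lysine trend.

Enlarge the order to eight conjugates and image six co-assemblies. Switching Cy3 and Cy5 can shift both the mean and distribution, even at 5 mol% far from the β-sheet segment, so examine each assignment separately. Order unlabeled monomers too. Test their mixtures for nonadditive circular dichroism near 220 nm, and follow each monomer's hydrogen/deuterium exchange by mass spectrometry. Rank where those agree, using images as support only if their order survives the switch and matches.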